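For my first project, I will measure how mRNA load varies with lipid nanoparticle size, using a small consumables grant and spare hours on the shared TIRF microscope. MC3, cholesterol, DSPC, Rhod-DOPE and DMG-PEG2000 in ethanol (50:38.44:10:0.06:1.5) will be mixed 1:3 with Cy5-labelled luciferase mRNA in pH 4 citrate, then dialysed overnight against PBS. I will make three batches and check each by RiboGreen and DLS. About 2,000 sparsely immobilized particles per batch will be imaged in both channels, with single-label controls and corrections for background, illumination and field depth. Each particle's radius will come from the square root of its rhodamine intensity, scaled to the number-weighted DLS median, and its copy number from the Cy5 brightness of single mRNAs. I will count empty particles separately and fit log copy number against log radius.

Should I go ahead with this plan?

The step that concerns me is taking radius from the square root of rhodamine intensity. That works for unilamellar liposomes, where all the lipid lies in a shell and dye content follows area. An MC3 particle has a lipid-filled interior. Rhod-DOPE may favour the surface, as a phospholipid, but it could also sit inside among the lipid and RNA, and I cannot tell from the recipe how it will divide.

This bears directly on your result. If the dye follows volume, your calculated radius grows as the true radius to the power 1.5. A load truly proportional to volume would then give a slope of two instead of three, wrongly suggesting that mRNA follows surface area. Scaling to the DLS median only shifts the line sideways, and all three batches would reproduce the error.

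Uneven illumination, evanescent field depth and bleed-through are already covered, while sparse immobilization limits overlapping spots. Counting empty particles separately is also sound. Single-label controls cannot reveal energy transfer from rhodamine to Cy5, however, which could make loaded particles look smaller when both dyes are packed together.

I would go ahead, but measure the relation between brightness and size before the main imaging. Track a few hundred freely diffusing particles on the same microscope, using widefield illumination away from the glass, and obtain their radii from diffusion. Fit log rhodamine intensity against log radius using long tracks, and replace the assumed exponent of two with the measured one. In both calibration and main imaging, read rhodamine with Cy5 bleached, treating the calibration aliquot beforehand and the immobilized particles after recording their Cy5. This mostly costs microscope hours, and without the calibration your slope would describe only load against lipid dye content.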